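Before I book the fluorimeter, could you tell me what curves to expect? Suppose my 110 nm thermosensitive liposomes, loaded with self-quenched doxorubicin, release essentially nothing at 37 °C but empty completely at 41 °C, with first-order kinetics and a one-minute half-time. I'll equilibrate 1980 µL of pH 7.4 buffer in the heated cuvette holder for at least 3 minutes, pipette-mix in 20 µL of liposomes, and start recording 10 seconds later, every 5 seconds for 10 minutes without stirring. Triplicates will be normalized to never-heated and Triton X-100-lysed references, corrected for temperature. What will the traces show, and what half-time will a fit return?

A one-minute half-time corresponds to a rate constant of 0.693 per minute, so the released fraction at 41 °C is 1 − exp(−0.693t), with t in minutes from mixing. The ten-second delay hides the first 11% of release but leaves the shape of the remaining exponential unchanged. It biases the answer only if the fit is forced through zero at the first reading.

If the fit were wrong despite good references, the likeliest unseen cause would be the actual liquid temperature, which neither reference tests. The 20 µL addition cools the sample by only about 0.2 °C if it is at room temperature. Incomplete warming matters more: as a rough estimate, cold-started buffer could still be a degree or more short after only three minutes, enough to produce an initial lag near the transition. Prewarmed buffer or a longer wait, checked once with a probe, removes this concern.

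The absence of stirring is much less important. Liposomes of 110 nm do not settle measurably in ten minutes, and after pipette mixing they release drug uniformly throughout the cuvette. Each lies only micrometres from its neighbours, a distance doxorubicin diffuses in well under a second. No local build-up should develop, and an equilibrated cuvette should have only small temperature gradients.

With the buffer at its stated temperature, the 37 °C traces will stay near zero. The 41 °C traces will start at about 11%, reach 50% at 60 seconds after mixing (50 seconds into the recording), 75% at two minutes and 97% at five minutes, and finish at essentially 100%. A single-exponential fit using time since mixing, or a free starting value, will return a half-time of about 60 seconds.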